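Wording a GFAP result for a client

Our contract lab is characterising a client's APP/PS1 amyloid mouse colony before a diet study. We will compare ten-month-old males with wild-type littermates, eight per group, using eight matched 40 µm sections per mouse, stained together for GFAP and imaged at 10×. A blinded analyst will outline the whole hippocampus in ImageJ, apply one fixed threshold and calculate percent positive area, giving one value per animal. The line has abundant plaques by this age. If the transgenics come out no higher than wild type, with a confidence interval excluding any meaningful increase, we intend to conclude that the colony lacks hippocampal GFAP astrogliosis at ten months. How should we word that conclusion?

Plaque-bearing APP/PS1 mice at ten months should have conspicuous reactive astrocytes, so a flat result would be surprising enough to deserve scrutiny. Low power would not explain it if the interval really excludes a meaningful increase. Staining together, blinding and using one value per animal also deal with batch effects, analyst bias and false replication.

Could astrogliosis be present while percent area stays level? Healthy hippocampal astrocytes already express plenty of GFAP, and at 10× their processes overlap through a 40 µm section. A permissive threshold could count much of the wild-type field as positive, after which brighter pixels add nothing. Averaging over the whole hippocampus would further dilute reactive clusters. Still, abundant plaques normally bring enough hypertrophy to raise the area at a sensible threshold, so the method is reasonable. If it did miss the response, the clusters should remain visible around the deposits.

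That assumes the deposits are there. Abundant plaques are a property of the line, while this colony is the thing being characterised, and nothing in the plan measures its amyloid. A breeding or genotyping error could give sixteen well-stained brains with no group difference. The GFAP result would then be true, but the client might read it as amyloid without gliosis and start a diet study in unsuitable animals. One amyloid and GFAP co-stain would distinguish missing pathology from a missed focal response.

Write: "Whole-hippocampus GFAP-positive area was not meaningfully increased in ten-month-old transgenic males relative to wild-type littermates (difference X percentage points, 95% CI Y to Z; eight per group)." Leave out "lacks astrogliosis". If this result occurs, co-stain spare sections for amyloid and GFAP before reporting, and state whether plaques and surrounding reactive astrocytes are present. I think true absence alongside abundant plaques is very unlikely.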